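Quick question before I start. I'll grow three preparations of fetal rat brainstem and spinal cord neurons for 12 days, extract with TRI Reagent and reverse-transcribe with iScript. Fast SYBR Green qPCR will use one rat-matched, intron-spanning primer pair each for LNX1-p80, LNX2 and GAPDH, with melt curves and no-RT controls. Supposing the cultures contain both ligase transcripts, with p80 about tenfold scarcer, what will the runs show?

With only one primer pair, a failed p80 assay would look like an absent transcript. However, your primers match rat, and a tenfold lower abundance costs only about 3.3 cycles. If LNX2 appears at roughly cycle 24 to 27, p80 should appear around 27 to 31, comfortably within range. Losing it would take a badly faulty assay or very little input, and nothing here suggests either. This assumes the pair targets the p80-specific 5′ region, since shared exons would also report p70.

The comparison between ligases is less exact. Both come from the same cDNA, so RNA input cancels, but primer efficiency, amplicon fluorescence and reverse transcription yield belong to each target, and dividing by GAPDH does not remove them. An efficiency of 90% rather than 100% over 28 cycles shifts the apparent ratio roughly fourfold. That could blur the tenfold figure, but would be unlikely to erase the signal or reverse the order.

You should therefore see both transcripts in all three preparations, with GAPDH earliest, LNX2 next and p80 roughly three to four cycles after LNX2, give or take a couple for assay differences. Expect a single melt peak per product and no-RT controls that are blank or very late. You can report that both mRNAs are present in the cultures, with p80 apparently scarcer. If you want to quote the ratio itself, add standard curves from quantified templates.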